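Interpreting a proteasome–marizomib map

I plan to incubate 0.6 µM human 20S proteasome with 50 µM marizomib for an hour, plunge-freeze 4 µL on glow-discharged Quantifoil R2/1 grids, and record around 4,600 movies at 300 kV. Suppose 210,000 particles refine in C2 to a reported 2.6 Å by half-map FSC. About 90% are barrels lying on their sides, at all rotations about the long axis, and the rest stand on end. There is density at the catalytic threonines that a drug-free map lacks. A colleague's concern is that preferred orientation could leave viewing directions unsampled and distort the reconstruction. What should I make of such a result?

The telling detail is that the side-lying barrels take all rotations about their long axis. Each image supplies a central slice through the three-dimensional Fourier transform, and slices rotated fully about one axis sweep out the whole volume, like a tilt series with no missing wedge. Those roughly 189,000 side views therefore give complete coverage by themselves, and the 21,000 end views add to it. Your colleague's concern would apply if end views dominated, or if the barrels always rested on the same face. Neither is the case, so the 90:10 split is no reason to distrust the map.

You can take this as a sound reconstruction at about 2.6 Å. Density at the catalytic threonines that is absent without drug supports marizomib bound in the active sites, as expected after an hour with about a fourteenfold excess over the six sites per particle. Where that density is continuous with Thr1, model the ring-opened drug as an ester on the threonine's side-chain oxygen, and describe its contacts in each occupied pocket.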